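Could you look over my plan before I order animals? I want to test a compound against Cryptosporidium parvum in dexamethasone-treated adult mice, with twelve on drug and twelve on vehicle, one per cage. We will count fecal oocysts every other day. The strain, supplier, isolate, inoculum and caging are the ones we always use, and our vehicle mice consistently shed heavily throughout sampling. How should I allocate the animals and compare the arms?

Keep your design. Housing immunosuppressed mice alone can weaken this infection until a drug has little to reduce, so with an untried setup I would advise cages of four. Your controls already shed reliably in individual cages, which removes that concern.

Randomize individual mice within shipment, and confirm that twelve per arm is enough using your previous controls' variance. Average each animal's counts over time, keeping nonshedders, and compare log(mean + 1) between arms with the mouse as the unit. Check that this run's controls shed as usual, and report the housing.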